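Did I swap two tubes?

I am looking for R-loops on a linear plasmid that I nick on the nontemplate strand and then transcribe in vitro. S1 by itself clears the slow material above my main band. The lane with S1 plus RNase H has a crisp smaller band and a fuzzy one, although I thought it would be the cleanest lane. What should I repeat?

This pattern develops when the displaced strand, freed at the nick, folds back on itself. RNase H strips away the RNA, the folded flap fails to return, and S1 breaks the uncovered template. Your labels may well be right.

Repeat the simultaneous digest alongside unnicked, untranscribed and single-enzyme controls, keeping S1 low enough to spare bare nicks. All controls should show little breakage. The crisp band should match the distance from the upstream end to the nick, and the fuzzy one the remainder minus roughly 100–200 bp. Check both, since the supporting evidence is narrow.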